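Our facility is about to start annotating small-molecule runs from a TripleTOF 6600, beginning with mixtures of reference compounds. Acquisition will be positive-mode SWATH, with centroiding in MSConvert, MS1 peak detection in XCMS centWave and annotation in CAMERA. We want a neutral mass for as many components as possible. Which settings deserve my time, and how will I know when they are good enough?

Most people would adjust `ppm` and `peakwidth` until the expected [M+H]+ ions appear. That test is too easy to pass. With the default `prefilter = c(3, 100)`, most of those ions appear while about 70% of their adducts and fragments are discarded, including almost every sodium adduct. CAMERA then has no neutral mass for at least half the compounds, and neither adjustment repairs the damage.

Put your effort into the prefilter by running `CentWaveParam(ppm = 15, peakwidth = c(5, 20), snthresh = 6, prefilter = c(0, 0), mzdiff = 0.01)`. Around nine standards in ten should then have a companion ion, and you should allow for about two and a half times as many features.

Next, relax the `groupCorr` correlation threshold, because a companion is useless once it is split from its protonated ion. No optimum has been established, so watch for neighboring standards being merged. Keep solitary ions as possible [M+H]+.

Accept the settings when your reference compounds keep the companions seen in the raw spectra and come back with the right masses.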